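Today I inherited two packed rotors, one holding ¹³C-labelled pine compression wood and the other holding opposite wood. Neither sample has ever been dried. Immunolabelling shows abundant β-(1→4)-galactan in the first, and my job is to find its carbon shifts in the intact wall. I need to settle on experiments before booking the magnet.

Ordinarily I would select mobile galactan with fast-recycled direct-polarisation INADEQUATE, but that will resolve it poorly here. Even undried, compression wood holds relatively immobile, disordered galactan whose broad lines overlap cellulose.

I'll record identical cross-polarisation proton-driven spin diffusion spectra of both rotors, mixing for 30 ms to stay mostly within residues. At galactose C4, meaning 78.5 ppm for 4-linked and 69.5 ppm for terminal residues, I'll calculate compression slice − k × opposite slice. Matching cellulose at 89 ppm gives my starting k. I'll assign only peaks that stay put as k varies.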